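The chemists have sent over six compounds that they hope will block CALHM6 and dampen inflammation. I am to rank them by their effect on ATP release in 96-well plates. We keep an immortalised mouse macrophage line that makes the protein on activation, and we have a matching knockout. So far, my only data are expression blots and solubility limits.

Before ranking anything, I need a signal that depends on the target. A quick low-calcium challenge would be convenient, as it is for CALHM1, but it would leave me nothing specific to inhibit. Even abundant CALHM6 fails to respond, most likely because it has yet to reach the plasma membrane.

The assay must therefore be a three-hour accumulation at 37°C in regular DMEM, calcium included. I will dispense 50,000 resting cells per well, add compound or vehicle, and start the clock with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to preserve released ATP. Every condition gets a partner well lacking only the two stimuli. The medium stays on until I sample it for luciferase.

My assay window is the parental increase over baseline minus the knockout increase. It may be only around ten nanomolar, and the conditions are not optimised, so I will confirm it with vehicle first. Each compound also needs an LDH check and its own ATP standards, since toxicity or luciferase inhibition would distort the ranking.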